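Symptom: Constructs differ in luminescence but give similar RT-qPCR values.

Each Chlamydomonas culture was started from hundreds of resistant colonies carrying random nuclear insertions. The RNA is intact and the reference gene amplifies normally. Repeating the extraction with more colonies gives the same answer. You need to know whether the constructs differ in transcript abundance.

Likely cause: Non-expressing colonies may be diluting the transcript toward background, which affects a sensitive luciferase assay less.

Fix: Measure activity in equal numbers of individual clones, starting with about 160 per construct. Where positives are rare, retest each construct's top five and repeat RT-qPCR on those. Describe the result as applying to top expressers, and give the percentage expressing separately.

Check: This explanation is thinly supported and does not fit every lab's experience. Confirm that the new signal stands clear of parental and no-reverse-transcriptase controls and rises with activity.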